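In single-animal *C. elegans* luciferase assays, each molt normally appears as a dip because the larva stops ingesting luciferin. In some developmental timing mutants, a steep rise replaces an expected dip. In *lin-28; lin-46* double null mutants in liquid culture, this happens at the fourth molt in roughly half of the animals. Affected animals have a pharyngeal cuticle shedding defect, ranging from old cuticle attached at the mouth to, in extreme cases, a partly torn-out pharynx. They also accumulate late-stage embryos, so the rise should not be assumed to mark immediate death. Vulval bursting raises the signal too, so scoring every rise as bursting can blame the wrong tissue.

The rise likely marks an attempted molt, which counting only dips would miss. The source of the extra light is unknown, and it could reflect tissue damage that other injuries would also produce. Examining the animals is a workable way to identify the defect.

1. Number molts by their order within each trace, because mutant stages can lengthen. Suspect failed shedding when a rise replaces a dip, and consider bursting when it follows a completed fourth molt. Position alone cannot settle this, especially in a mutant that might stop after three molts.

2. Stop a run after the rise, recover animals from their wells, and match each to its trace. For the double mutant at about 22.5 °C, recovery works 52 hours after loading synchronized first-stage larvae, not embryos. Do not substitute animals grown on agar, because the defect appears to be specific to liquid culture, although the evidence for that is thin.

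3. Compare animals whose rise replaced a dip with same-genotype animals that dipped normally in the same assay plate, or with wild type if none did. Using differential interference contrast microscopy, score both head and vulva to see whether attached mouth cuticle, a torn pharynx or vulval rupture accompanies the rise.

4. Report completed and attempted molts separately, along with the culture conditions. Score three dips followed by a rise with confirmed shedding failure as three completed molts and a defective fourth. In a suppressor test of a three-molt mutant, this counts as partial suppression.

The same trace pattern occurs in animals lacking only the b isoform of LIN-28, but the link to failed shedding isn't established beyond the double mutant's fourth molt in this liquid assay. Counting dips remains fine for traces with clean dips and no unexplained rise. By default, record a rise that replaces a dip as a suspected defective molt, and examine the heads of animals from the wells before calling it bursting, death or an early end to molting.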